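Can identical handling make a measurement trustworthy? In tadpole tails stained for RNA, the notochord, a poorly permeable rod, admits reagents when freshly cut and resists them after healing. Identically processed samples therefore suggest that expression has fallen.

Similarly, an active antibiotic can fail against biofilm inside catheter pieces implanted in mice, probably because tissue blocks the tubes. Splitting them lengthwise can reveal its activity. In each case, repetition would preserve what appears to be an error of access.

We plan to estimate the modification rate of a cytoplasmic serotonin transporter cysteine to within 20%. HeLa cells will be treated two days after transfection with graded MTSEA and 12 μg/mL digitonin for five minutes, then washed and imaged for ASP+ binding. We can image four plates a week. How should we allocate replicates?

This measurement also relies on passage through a barrier, which can weaken the response in every repeat. The cell membrane corresponds to the healed wound or plugged tube, and MTSEA to the excluded agent. Replicates could converge on a rate that is too low.

Spend the first plates on access, since insufficient permeabilization leaves inhibition partial even at millimolar MTSEA. Cross 1 μM to 5 mM reagent with digitonin from zero to beyond 25 μg/mL, normalizing to reagent-free cells at each dose. Select the lowest dose that gives maximal inhibition and retains membrane binding. Estimate variability there to set the number of independent repeats, calculating each rate as ln(2)/(300 s × IC50), with IC50 in molar units.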